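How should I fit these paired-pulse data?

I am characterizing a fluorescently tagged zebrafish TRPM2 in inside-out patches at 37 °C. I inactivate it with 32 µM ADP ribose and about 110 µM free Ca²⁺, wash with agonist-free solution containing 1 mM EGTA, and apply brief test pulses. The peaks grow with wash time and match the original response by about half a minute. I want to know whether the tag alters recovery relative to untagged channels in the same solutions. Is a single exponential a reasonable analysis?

Your peaks return all the way to their original size in EGTA, which tells you that the wash is adequate.

The wash becomes a problem when the inactivated state binds Ca²⁺ so tightly that the roughly 1 nM left by 1 mM EGTA keeps it trapped. Human TRPM2 appears to behave this way, staying silent for minutes and recovering partly only at low picomolar Ca²⁺, reached with 10 mM CDTA without Mg²⁺ or ADP ribose. Your channels leave no unrecovered pool to explain, so keep your present solutions.

Divide each test peak by the initial peak and plot it against cumulative wash time, leaving out the pulses. Fit A × (1 − exp(−t/τ)), adding an offset if some current remained before the wash, and check the residuals for a systematic trend. Report τ and the plateau for each patch, then compare tagged with untagged channels at the same temperature. A time constant of several seconds is normal for zebrafish TRPM2. State the wash composition, since the rate applies to those conditions.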